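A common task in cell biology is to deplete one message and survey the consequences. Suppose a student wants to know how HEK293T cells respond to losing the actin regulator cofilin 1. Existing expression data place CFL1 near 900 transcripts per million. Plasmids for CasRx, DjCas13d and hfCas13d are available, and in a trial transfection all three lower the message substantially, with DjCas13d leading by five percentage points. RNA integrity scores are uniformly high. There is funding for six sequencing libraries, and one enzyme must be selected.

The appropriate enzyme is hfCas13d, because the target is abundant. Cas13d that has bound its target also cleaves surrounding RNAs, and more target means more active enzyme. Under these conditions DjCas13d can raise or lower hundreds of genes, while hfCas13d generally achieves similar knockdown with much less disturbance. CasRx also has strong collateral activity.

Routine quality controls are poor protection. DjCas13d can leave rRNA visibly intact, and integrity scores can remain high even when CasRx cuts the 28S species. A non-targeting guide never activates the enzyme, and replication merely strengthens the false signal.

1. Rank the target by expression in the cells being used. Regard the top 5%, which includes CFL1 here, as hazardous. Either high-fidelity enzyme appears acceptable for weakly or moderately expressed genes, but no safe threshold is known.
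2. For an abundant target, select hfCas13d and improve inadequate depletion by changing guides. Weak knockdown or low protein levels do not make DjCas13d safe.
3. Co-express an untargeted fluorescent protein and measure it after 24 to 48 hours. For each enzyme, calculate R = signal with targeting guide / signal with non-targeting guide. An R reproducibly below one suggests collateral cleavage, as do extra bands beneath the 28S rRNA. A normal R does not establish specificity.
4. Allocate the libraries to hfCas13d, with three targeting and three non-targeting samples.
5. Inspect the reads for a fall in reporter or Cas13d transcripts upon targeting. Where both enzymes have been sequenced at similar knockdown, doubt any change confined to DjCas13d.
6. Reproduce important findings without Cas13, for example by CRISPR interference, since extremely abundant targets can cause some damage even with hfCas13d.

The supporting evidence covers few targets and cell lines, and laboratories have reached differing conclusions. Verify the choice locally with the reporter assay, and retest it before moving to viral delivery or tissues.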